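A faint artifact spanning fifty microarray probes can outscore a real DNA deletion spanning three, because the score rewards length as well as signal. Raising the threshold therefore sacrifices small true variants for little gain in reliability. In general, a cutoff suited to one kind of positive concentrates its mistakes on another.

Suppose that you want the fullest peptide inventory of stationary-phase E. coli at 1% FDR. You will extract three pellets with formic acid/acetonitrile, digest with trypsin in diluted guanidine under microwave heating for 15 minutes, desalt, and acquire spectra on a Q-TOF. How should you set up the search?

Search engines also impose eligibility rules, which can shut out a whole class of correct answers.

| Microarray | Peptide search |
|---|---|
| Score threshold | Missed-cleavage limit |
| Variants with few probes | Long, partly cut peptides |
| Variants seem fewer and larger | Peptides seem fewer and shorter |

The match is imperfect, since excluded peptides are never scored and only a new search recovers them. In this rapid digest they can dominate, and five missed cleavages typically give about 2.4 times the yield of two.

Plot all fragmented precursors' neutral masses, including unidentified ones. Permit about 6,000 Da and the corresponding lengths and charges. Sweep from two to five at 1% FDR, extending the range if gains continue, and choose the smallest limit giving nearly the maximum count.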